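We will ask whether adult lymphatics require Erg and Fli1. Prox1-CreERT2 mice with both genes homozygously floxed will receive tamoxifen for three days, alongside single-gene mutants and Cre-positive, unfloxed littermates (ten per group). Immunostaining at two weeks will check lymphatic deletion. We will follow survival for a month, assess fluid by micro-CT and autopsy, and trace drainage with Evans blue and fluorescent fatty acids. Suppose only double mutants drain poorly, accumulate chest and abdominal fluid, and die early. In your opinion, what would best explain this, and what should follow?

Erg and Fli1 are closely related ETS transcription factors with overlapping targets, so either could cover for the other's loss. Prox1-CreERT2 also acts in hepatocytes and cardiomyocytes, raising the possibility of effusions from liver or heart failure. However, those cells express little of either gene, and impaired tracer drainage points directly to lymphatics. The unfloxed littermates control for Cre and tamoxifen toxicity.

With deletion confirmed, the best explanation is that Erg and Fli1 redundantly maintain adult lymphatic function, and losing both causes fatal drainage failure. Next, test the fluid for chyle, examine valves and junctions, and sequence lymphatic endothelial RNA before effusions develop to identify the shared targets.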